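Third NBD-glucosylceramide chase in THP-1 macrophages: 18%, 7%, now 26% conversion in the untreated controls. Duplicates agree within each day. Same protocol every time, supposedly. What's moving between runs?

My best bet is the state of the macrophages. Tight duplicates point to something shared by the whole day's plate, and THP-1 differentiation is notoriously variable, changing both uptake and lysosomal GCase activity. In order, I'd check:

- Differentiation. Match passage range and seeding density, keep the parent culture below about 1 million cells/mL, and use single-use PMA aliquots. Fix the timing, for example 48 hours in PMA and 24 hours of rest.
- Substrate delivery. Incomplete dissolution or different BSA or serum levels change how much lipid reaches lysosomes. Freeze one batch of BSA complex in aliquots, and standardize back-exchange and chase temperature.
- Quantification. A saturated substrate band inflates apparent conversion. NBD-ceramide also becomes NBD-sphingomyelin, so count both as product. Labeled products may leave the cells too, so if you extract only cells, check the chase medium once and include it if it holds much product.

Start with your existing scans. Check saturation, recalculate products as a fraction of each lane, and compare total fluorescence per unit protein if the scans share a standard. Varying totals suggest loading, uptake or loss to the medium, while steady totals suggest trafficking or enzyme activity.

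Next, chase two independently differentiated batches together with one substrate mix, and run a 4-MU-glucoside assay on sister wells. If conversion tracks lysate activity, it's the cells. Include a conduritol B epoxide control to define the GCase-dependent signal. If some drift persists, express treatments relative to same-day controls and treat day as a block in the analysis.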